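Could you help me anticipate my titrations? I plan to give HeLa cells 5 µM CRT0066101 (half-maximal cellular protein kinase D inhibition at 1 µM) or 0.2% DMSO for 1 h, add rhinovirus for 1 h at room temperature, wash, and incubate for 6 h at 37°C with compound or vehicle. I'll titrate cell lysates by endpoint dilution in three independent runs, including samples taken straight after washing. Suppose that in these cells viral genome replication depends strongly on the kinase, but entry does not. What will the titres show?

I'll start with the samples taken straight after washing. These contain input virus that has stuck to the cells, with no time for replication. Since entry doesn't depend on the kinase, and I have no reason to expect altered attachment, treated and vehicle samples should match. Six hours at 37°C then allows roughly one replication cycle. At five times the half-maximal concentration, a simple inhibition curve gives roughly 80–85% kinase inhibition, and the compound is present throughout replication.

Could compound carried over in the lysate suppress infection in the titration plate and fake a reduction? It would need to remain near 1 µM in the wells that decide the endpoint. Even if the lysate held the full 5 µM, a hundredfold dilution leaves 50 nM, and the endpoints should lie at greater dilutions still. I can set that aside.

I also wonder whether leftover inoculum could hide the effect. It would have to rival the vehicle yield, which is unlikely after washing and a productive cycle. It may put a floor under the treated titre, but your post-wash samples show roughly where that lies.

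So I expect similar low titres after washing, a large rise by 6 h with DMSO, and a much smaller rise with CRT0066101. As a rough estimate, vehicle titres might climb one to three logs, with treated titres finishing a log or more below them. Because inhibition is incomplete, they may well stay somewhat above the post-wash level.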